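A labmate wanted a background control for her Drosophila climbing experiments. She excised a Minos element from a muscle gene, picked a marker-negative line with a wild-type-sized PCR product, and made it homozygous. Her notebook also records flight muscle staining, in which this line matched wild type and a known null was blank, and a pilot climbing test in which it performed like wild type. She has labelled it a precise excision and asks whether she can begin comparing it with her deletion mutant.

She can go ahead with this control.

The label "precise excision" is risky when it rests on a band alone. A chromosome can lose the whole element and retain all its exons, yet yield no detectable protein, perhaps because of a small lesion outside the amplified region. Using such a line as the baseline would make a real mutant phenotype shrink or disappear.

Her notebook excludes that situation. The line has a normal amount of protein in the relevant tissue, and the blank null shows that the signal is specific. Its normal climbing also addresses the chance of an inactive protein that still binds the antibody. These are the two properties an excision control must have, so there is no reason to hold up the experiment for complementation crosses or a search through its introns.

She should proceed in the ordinary way, rearing both genotypes together, matching age and sex, and scoring replicate vials blind. A sequence read across the junction will document whether the element left a footprint.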